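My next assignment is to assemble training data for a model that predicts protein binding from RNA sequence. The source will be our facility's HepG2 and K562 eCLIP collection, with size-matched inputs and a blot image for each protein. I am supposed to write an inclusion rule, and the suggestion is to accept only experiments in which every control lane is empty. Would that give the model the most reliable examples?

That rule could make me select proteins by the nitrocellulose they happened to be run on. With these cells, some products show RNA label in the no-UV lane at roughly a tenth of the crosslinked strength, and a low-contaminant product can look worse than another. Enrichments over input generally agree across membranes anyway, so I would lose useful examples for little gain.

I'll record the product for each experiment and confirm that its UV and no-UV lanes came from equal cell amounts. Then I'll measure their ratio within the excised region. Where that control is missing, I'll request a pCp-biotin blot on the matching membrane.

Ratios beyond about one fifth will get a closer look, though that number isn't a proven measure of library quality. For those proteins I'll ask for libraries on a lower-background product, and test whether enrichments and significant peaks reproduce about as well as they do within one product.

I'll train on input-normalized enrichments, including every otherwise sound experiment with a faint control beside clear crosslinked signal, or with matching profiles across membranes.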